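A week after antibiotics are withdrawn from a carp tank, the bacteria in its water can look much like those in an untreated tank. The community did change during dosing, but the evidence fades, possibly because water exchange carries off both the drugs and the microbes.

Stroke researchers face a faster disappearance. Tiny fibrin clots sent into a rat's brain lodge in its vessels, then can be cleared within a day by a route still undetermined. Anyone looking the next morning might think that the injection had failed. The mechanisms need not match for the difficulty to be shared: after enough time, a reversed effect resembles no effect.

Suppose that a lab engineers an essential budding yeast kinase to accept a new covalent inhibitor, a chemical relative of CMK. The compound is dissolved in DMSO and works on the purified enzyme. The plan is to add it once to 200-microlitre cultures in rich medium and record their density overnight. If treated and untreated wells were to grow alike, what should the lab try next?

The overnight curve is like the belated water sample or brain section, since it mostly describes the aftermath. With CMK itself, inhibition in liquid can ease after about one division, probably because cells produce more kinase while free drug is used up or removed. Laboratories differ on this, and for a new compound it is only a possibility. Still, a useful inhibitor could be abandoned needlessly.

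The next step is to spot dilute cells on agar, where CMK can block growth for days, probably because a few cells share a large drug supply. Start at 10 µM, include the parent and solvent-only plates, and compare colonies after two to three days. Then check the liquid cultures by measuring substrate phosphorylation before dosing, at 15 minutes and through 90 minutes. A fall followed by a rise would reveal fading, and justify trying fresh doses every 20–30 minutes.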